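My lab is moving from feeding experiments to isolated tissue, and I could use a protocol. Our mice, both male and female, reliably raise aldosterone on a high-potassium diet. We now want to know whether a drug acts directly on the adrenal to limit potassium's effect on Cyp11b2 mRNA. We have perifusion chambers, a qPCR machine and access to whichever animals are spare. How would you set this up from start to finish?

The most important choice is to use females. Your feeding results make the sexes look interchangeable, but their isolated glands behave differently. Going from 3 to 5 mM K+ for 90 minutes approximately doubles Cyp11b2 in female fragments and produces no detectable increase in male ones. The reason is unknown. An even mix of spare animals could cost you about half the signal.

1. Allow about six eight-week-old C57BL/6 females each for vehicle, your drug and 10 nM tacrolimus, which should eliminate induction.
2. Provide food containing less than 0.02% potassium overnight. It probably lowers starting expression, but the need for it has not been tested.
3. Trim the fat from both adrenals and cut each into four. Assign one whole gland's pieces to stimulation and the other's to control.
4. Perifuse with carbogen-gassed medium at 37°C and 0.15 mL/min, beginning with 30 minutes at 3 mM K+.
5. Introduce the assigned treatment for 60 minutes. Maintain it for another 90 minutes, with the stimulated gland at 5 mM and its partner at 3 mM.
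6. Extract RNA and measure Cyp11b2 and a reference gene. Take ΔΔCt as the stimulated gland's normalized Ct minus its partner's. Compare treatments on ΔΔCt, and express fold change as 2^(−ΔΔCt).

Before committing the drug, do these steps with vehicle alone and look for a shift of around one cycle. With that pilot's standard deviation, s, you need roughly 16s²/d² mice per group to detect d cycles at 80% power. If nothing rises, verify the animals' sex and feed before changing the stimulus.

The evidence that males fail to respond is slim, and another strain or a stronger or longer exposure might work. If you need males, find an effective stimulus first, using females as positive controls. Do not carry this restriction over to human tissue, because adenoma fragments from men can respond.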